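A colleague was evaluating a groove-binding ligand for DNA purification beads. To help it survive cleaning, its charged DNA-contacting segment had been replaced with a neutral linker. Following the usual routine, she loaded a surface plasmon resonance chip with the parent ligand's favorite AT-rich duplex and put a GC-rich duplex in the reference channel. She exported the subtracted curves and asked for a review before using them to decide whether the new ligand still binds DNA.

The reference channel may now hold the better substrate. The deleted segment could have both supported AT binding and blocked GC binding, so its loss might reverse the preference. Subtraction would then make a working ligand look inactive or give a negative response. Such reversals are sparsely documented, but this is easy to check. Repeat with a DNA-free reference, running both ligands in the same buffer over matched duplexes with zero, one or two central GC pairs. Rank affinities separately for each ligand before declaring the analog inactive or equivalent.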